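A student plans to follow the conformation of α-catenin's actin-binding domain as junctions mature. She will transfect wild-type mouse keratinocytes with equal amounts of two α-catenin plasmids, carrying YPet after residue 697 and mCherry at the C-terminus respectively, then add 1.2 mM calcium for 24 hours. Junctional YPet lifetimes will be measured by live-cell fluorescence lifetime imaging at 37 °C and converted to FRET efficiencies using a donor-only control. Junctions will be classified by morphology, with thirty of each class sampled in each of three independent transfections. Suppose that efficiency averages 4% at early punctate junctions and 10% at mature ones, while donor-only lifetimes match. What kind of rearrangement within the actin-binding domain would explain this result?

I first need to work out where the fluorophores sit. One plasmid supplies α-catenin with YPet, and the other supplies α-catenin with mCherry. No molecule carries both, so any transfer must occur between different molecules, within roughly 10 nm of each other.

What else does the calcium do? It drives cadherin clustering and actin recruitment, packing α-catenin more closely. That, or more dimerisation, could readily raise efficiency from 4% to 10% without any change in folding. Transfection matters too: equal DNA doesn't guarantee equal expression, and endogenous α-catenin dilutes the labelled neighbours, so efficiency will depend on local acceptor abundance.

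Could the medium, temperature or junctional environment alter YPet's lifetime directly? The matching donor-only lifetimes make that an unlikely explanation, so I accept the FRET increase as real.

I therefore can't infer any particular rearrangement within the actin-binding domain. The likeliest reading is closer packing or greater association of α-catenin molecules at mature junctions. To follow conformation, she needs YPet after residue 697 and C-terminal mCherry in the same polypeptide, checked for preserved actin binding. Her present co-transfection then becomes the intermolecular control, compared at matched junctional acceptor intensity.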